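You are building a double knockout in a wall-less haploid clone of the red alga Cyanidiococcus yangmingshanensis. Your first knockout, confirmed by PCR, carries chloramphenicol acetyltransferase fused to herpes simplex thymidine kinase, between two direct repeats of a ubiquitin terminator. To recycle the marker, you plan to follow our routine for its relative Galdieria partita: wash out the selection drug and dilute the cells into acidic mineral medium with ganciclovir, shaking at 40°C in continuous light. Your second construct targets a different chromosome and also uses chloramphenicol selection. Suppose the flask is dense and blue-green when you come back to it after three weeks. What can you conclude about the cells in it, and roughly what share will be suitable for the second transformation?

The flask began with cells carrying the marker and presumably a few that had already lost it by recombination between the terminator repeats. Removing chloramphenicol allows those recombinants to live, but only effective ganciclovir selection would make them common.

Three weeks could be enough for rare recombinants to fill a flask. It is also ample for the original strain to do so if the drug merely slows it. The final colour and density would look alike.

Kinase mutations could produce survivors that retain chloramphenicol resistance, but I would expect these to be rarer than recombination between repeats. Excision should not restore the deleted gene, and the second target's position creates no obstacle. Acid and heat seem unlikely explanations for failure, since the Galdieria routine involves both.

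What has changed is the organism. Ganciclovir must enter the cell before the kinase can act, and host enzymes must then finish activating it. Galdieria is a versatile heterotroph with extensive capacity to import organic compounds, whereas Cyanidiococcus lives by photosynthesis and probably imports far fewer. Lacking a wall does not help a polar nucleoside analogue cross the plasma membrane. The earlier chloramphenicol selection suggests that the fusion is expressed, but says nothing about ganciclovir uptake. Weak killing is therefore a real risk, and without strong killing, spontaneous recombinants would remain scarce. Any cells retaining the marker would then grow through the second selection without taking up the construct.

I can conclude only that something grew, and my working forecast is that a small minority, probably under a tenth, will be suitable. I hold that forecast loosely, because drug sensitivity has not been measured here. I would isolate single clones and transform only one that shows the excision junction by PCR and has regained chloramphenicol sensitivity. I am much surer that the bulk culture should not be used than I am of the fraction.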